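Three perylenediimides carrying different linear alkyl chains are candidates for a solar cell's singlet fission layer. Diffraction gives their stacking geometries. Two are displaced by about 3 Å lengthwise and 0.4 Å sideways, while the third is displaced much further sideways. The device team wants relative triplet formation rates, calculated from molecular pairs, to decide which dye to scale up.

A hasty calculation with hydrogen caps could misjudge a rate about fourfold and select the wrong dye. To see why, start from the dependence

rate ∝ V² exp(−ΔE/2kT).

Here ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. The frontier orbitals have nodes at the imide nitrogens, so capping barely affects this term.

The coupling is V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements for the singlet (i) and triplet pair (f), each mixed with both charge-transfer configurations. Its cross terms depend on the region between the molecules. At the first two geometries, chain hydrogens lie over the neighbouring π core. Deleting them can shift V either way, by up to about twofold, and squaring gives fourfold.

It follows that the model must preserve those contacts. Methyl is too short, so retain at least ethyl in its crystal orientation. Because the contact explanation is inferred from few computed geometries, check V against the full chain, extending the cap until they agree. Choose a dye only if its rate advantage clearly survives the remaining error.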